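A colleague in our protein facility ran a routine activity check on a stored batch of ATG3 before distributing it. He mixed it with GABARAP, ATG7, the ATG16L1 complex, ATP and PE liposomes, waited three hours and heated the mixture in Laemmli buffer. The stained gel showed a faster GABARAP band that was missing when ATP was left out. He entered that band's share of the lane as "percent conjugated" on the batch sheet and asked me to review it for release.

I would hold the batch, because this test might be passed by completely inactive ATG3.

Before ATG3 acts, ATG7 uses ATP to AMPylate the substrate's C-terminus. With LC3B, the resulting soluble intermediate can travel alongside the lipidated form on a gel. If GABARAP behaves similarly, some or all of the recorded product could have arisen without ATG3. Leaving out ATP prevents both modifications, so that comparison cannot tell us which occurred.

The check should be repeated so that it measures attachment to membranes.

1. Spin the protein stocks to clear aggregates. Set up the full mixture and three controls, omitting ATG3, liposomes or ATP. The first matters most, as it shows what a dead batch would look like.
2. After incubation, and before any Laemmli buffer is added, collect the liposomes at about 180,000 × g for 30 minutes.
3. Draw off the entire supernatant without delay. Give each pellet and supernatant the same final volume in sample buffer, and load equal portions next to each other.
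4. Stain with Coomassie, subtract gel background and keep measurements within the linear range.
5. Record **100 × faster pellet band / all GABARAP bands in the two lanes**. Any faster material in the supernatant counts only towards the total.
6. Inspect the control pellets for protein stuck to the tube. Follow a fluorescent lipid to confirm that the liposomes came down, since losses would understate activity. Extend the spin or float them if necessary.

Release should depend on a faster pellet band that requires ATG3, ATP and liposomes. Merely deducting an unfractionated no-ATG3 lane could overcorrect, because working ATG3 may drain the intermediate.

The evidence for overlap comes from LC3B with a TECPR1 ligase, so its extent here is uncertain. A faster soluble band that survives omission of ATG3 but needs ATP and ATG7 would indicate it. If that band is negligible throughout, including without ATG3, the facility can keep its simpler test.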